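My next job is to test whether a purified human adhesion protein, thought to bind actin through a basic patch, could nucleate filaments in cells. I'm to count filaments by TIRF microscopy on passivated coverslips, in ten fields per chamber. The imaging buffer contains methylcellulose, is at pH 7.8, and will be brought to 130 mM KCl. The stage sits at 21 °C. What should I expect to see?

Of the conditions that separate this chamber from a cell, we're closing the gap on just one. That needn't bring the answer closer. Where native conditions balance one another, importing a single one can tip a reaction below detection.

Salt could well weaken binding through a basic patch, and I'd be going without the warmth and lower pH that help actin assemble. So I suspect the counts will sit near background even if the protein has real activity, and we might drop a good candidate.

Activated talin with vinculin behaves this way in pyrene assays. Its nucleation is gone by 75 mM KCl at 20 °C and pH 7.8, yet strong in 100 mM at 37 °C and pH 7.0, probably because there are more nuclei to stabilise. That is only one protein pair, and mine may not recover.

Still, I can't trust a negative obtained by raising only the salt. I'll begin with 100 mM KCl, 37 °C and pH 7.0 together, heating the stage and objective and adjusting the pH warm. I'll pilot actin alone to get a countable background. I'll also compare counts with and without protein at 25 mM KCl, pH 7.8 and 20 °C, which should expose any activity that salt conceals. If the warm chambers show nucleation, I'll work up to 130 mM with temperature and pH held steady.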